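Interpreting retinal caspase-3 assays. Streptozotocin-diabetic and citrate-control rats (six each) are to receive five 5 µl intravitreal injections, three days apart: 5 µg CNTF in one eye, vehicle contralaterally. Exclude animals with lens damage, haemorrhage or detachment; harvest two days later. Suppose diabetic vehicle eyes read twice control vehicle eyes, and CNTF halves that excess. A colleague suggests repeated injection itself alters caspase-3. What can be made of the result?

Every eye in the comparison receives the same five punctures and the same volume, including those of the non-diabetic controls. Five microlitres is appreciable for a rat eye, and repeated pressure rises and needle wounds may well shift caspase-3 somewhat. That contribution is shared, however, and animals with overt injury are excluded. A common added background would leave the absolute differences intact and, if anything, make the diabetic-to-control ratio smaller.

To create the doubling, injection would have to provoke much more apoptosis in diabetic retinas while diabetes alone provoked almost none. That is unlikely, since streptozotocin diabetes raises retinal apoptosis without any ocular injection. Nor can puncture explain the CNTF effect, which is measured between equally injected eyes of the same rat.

The result can be read as it stands, provided the differences exceed the scatter among animals. With control vehicle eyes set at 1, diabetes raises caspase-3 to 2, and CNTF lowers it to 1.5. This is a 25% fall from diabetic vehicle eyes, best tested as a paired comparison, and indicates partial suppression of apoptotic signalling.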